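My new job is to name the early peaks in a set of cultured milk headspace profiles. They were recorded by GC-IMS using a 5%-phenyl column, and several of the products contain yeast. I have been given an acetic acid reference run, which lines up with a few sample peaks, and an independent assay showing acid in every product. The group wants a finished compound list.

Above all, I need to see whether those peaks follow the acid. I will measure a comparable product with little yeast activity and equal or higher assayed acid, or spike a sample and restore its pH, since pH governs how much acid reaches the headspace. If nothing appears or grows, acetic acid is a poor explanation.

The evidence I was handed cannot settle this. A dairy sample may hold 700 mg/L without giving an acid signal, and ethyl acetate plus diacetyl can reproduce three of the standard's peaks. Support for that overlap is thin and some instruments resolve all three compounds, so I must check ours. Real acid peaks remain possible with greater sensitivity or more acid.

In the same session, I will run separate vials of the acid, ethyl acetate, diacetyl and ethanol before naming any monomers or clusters. I will look for ethanol tails near 1.05 and 1.14 times the reactant ion drift time, which can last 100 seconds or longer.

If the acid fails my test, its concentration will come from the assay. Only peaks matching our own ester or diacetyl runs will get those names, marked as tentative and with overlaps noted. I also want GC-MS support if available. Diacetyl should be the easiest to confirm, whereas scanning only above m/z 47 would discard 43 and 45 for the acid and 43 for the ester.

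If I find overlap, a polar column should fix it. Alternatively, if our drift tube allows, I will step from 60 to 140 °C with 50 ppm acid and 0.1 ppm diacetyl. Diacetyl drifts relatively earlier with heat and can cross successive acid peaks, so I need the full range and must watch for a mixed dimer. Because noise rises, I will settle on the lowest clean setting, perhaps 120 °C, without expecting better sensitivity.

Last, I will repeat the standards there and verify separation in an ethanol-rich product, giving ethyl acetate its own check.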